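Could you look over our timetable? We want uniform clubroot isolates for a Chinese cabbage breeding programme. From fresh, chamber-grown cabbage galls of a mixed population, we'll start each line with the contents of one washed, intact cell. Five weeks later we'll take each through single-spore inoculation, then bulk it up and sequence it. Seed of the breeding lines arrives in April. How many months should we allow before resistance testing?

Your schedule treats the first passage as still mixed, presumably because it begins with so many spores. Yet the variety in a brood depends on how many parents contributed, and a brood confined to one small space may have had very few. Further purification can then cost a great deal and remove almost nothing.

Your confined space is the host cell, which in canola is probably dominated by one genotype. If cabbage behaves similarly, the single-spore round would add at least five weeks and fail in most attempts, just to purify lines that were already usable.

With fresh canola galls, an isolate from one intact, washed cell is usually nearly pure, and establishes far more often than one from a single spore. Cabbage is untested, so move your sequencing forward and let it decide the timetable.

Save parental tissue now. After the first harvest, sequence purified spores from the parent and every line to at least 40×. Use the same filters throughout, keeping sites with depth of 10 or more and minor alleles at 5% or more. Lines with about 1% mixed calls or less can go straight to bulking and testing. Allow roughly three months plus sequencing time, with five weeks in reserve for re-isolating any that fail.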